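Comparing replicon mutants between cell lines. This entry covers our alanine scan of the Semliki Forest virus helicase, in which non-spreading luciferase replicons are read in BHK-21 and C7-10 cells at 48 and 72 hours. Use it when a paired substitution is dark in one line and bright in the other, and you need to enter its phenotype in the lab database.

Entering "host-specific" could hide a defect in both hosts, because wildtype revertants can take over one culture by these readings.

1. Sequence RT-PCR products from DNase-treated input and the bright line's early and late RNA, because luciferase cannot identify its template.
2. Divide wildtype peak height by total height at each substituted base, because automatic calls conceal mixtures.
3. If this fraction rises, enter "reversion" and retest a fresh, verified clone, because contamination looks identical.
4. Enter "tolerated" only with stable full-length sequence and normal early kinetics, because compensatory changes also restore signal.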